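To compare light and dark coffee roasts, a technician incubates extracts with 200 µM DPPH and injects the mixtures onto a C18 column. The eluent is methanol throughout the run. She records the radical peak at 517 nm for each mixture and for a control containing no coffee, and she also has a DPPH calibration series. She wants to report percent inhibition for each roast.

**When does chromatography call for millimolar DPPH?**

It does when the radical crosses a water-rich gradient, which consumes it. One then raises the concentration until the ratio of radical to reduced form plateaus.

**Does this coffee assay need that adjustment?**

No. Elution is isocratic in methanol, so there is no water-rich stage. She can keep 200 µM and check her calibration as usual.

**How should she calculate the result?**

She should use 100 × (control area − sample area)/control area, keeping the peaks within the calibrated range.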